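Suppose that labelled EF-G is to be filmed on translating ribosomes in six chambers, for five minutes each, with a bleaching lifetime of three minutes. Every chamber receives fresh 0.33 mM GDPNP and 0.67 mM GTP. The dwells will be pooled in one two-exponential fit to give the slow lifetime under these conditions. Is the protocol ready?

Bleaching is a minor concern, since the dye lasts over ten times as long as the roughly ten-second stalls expected.

Pooling needs more thought whenever an inhibitor and a substrate compete for an enzyme that can reload during a stall. Their ratio can then set the duration. EF-G probably escapes by exchanging GDPNP for GTP on the ribosome, so analog-rich mixtures give longer as well as more frequent stalls, and unlike mixtures cannot share a lifetime.

Here, however, all six chambers have the same ratio and total, so they sample one distribution, and the result is claimed only for that condition. The protocol is ready. Pool the dwells, fit them once, and report the slow lifetime at 1:2 GDPNP:GTP.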